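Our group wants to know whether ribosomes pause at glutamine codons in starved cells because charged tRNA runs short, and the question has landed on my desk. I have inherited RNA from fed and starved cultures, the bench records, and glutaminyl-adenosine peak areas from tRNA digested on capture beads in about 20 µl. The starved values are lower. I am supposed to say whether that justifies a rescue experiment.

Before interpreting the drop, I need to look up how many milligrams of beads each tube received. In so little liquid, twice the amount needed to hold the probe can remove over half the signal. Anyone who gave the starved samples extra beads for safety could have created an apparent charging defect. Neither volume correction nor a standard added afterward would repair that.

I will compare the records with 1.25 × pmol of probe ÷ rated oligonucleotide capacity in pmol/mg. If masses differed between groups, I will repeat the measurement, because the penalty is too thinly characterized to supply a correction factor. Unequal RNA inputs would also call for a repeat, as signal need not scale proportionally.

For that repeat, I will first assay one fed preparation in triplicate at the calculated mass, half of it and double it. The smallest pellet with close to full signal becomes the setting for everything. If starved peaks are faint, both groups get equally increased RNA. I will recommend the rescue experiment if the difference survives those matched conditions.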